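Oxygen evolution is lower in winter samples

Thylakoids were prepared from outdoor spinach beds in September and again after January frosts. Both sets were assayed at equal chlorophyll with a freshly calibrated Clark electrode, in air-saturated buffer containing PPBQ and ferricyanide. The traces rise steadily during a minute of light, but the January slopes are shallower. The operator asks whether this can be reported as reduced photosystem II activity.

Yes, it can. Air-saturated buffer misleads with conifer thylakoids such as pine, whose light-driven oxygen uptake persists despite acceptors and strengthens after cold acclimation. Those samples need nitrogen purging before and just after loading.

These thylakoids are from spinach, which has no comparable uptake under these assay conditions, so purging would change little. Keep the usual procedure. Fit the linear rise, subtract dark drift, normalize to chlorophyll and compare the months across biological replicates. The shallower January slopes can be read as lower photosystem II activity per unit chlorophyll.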